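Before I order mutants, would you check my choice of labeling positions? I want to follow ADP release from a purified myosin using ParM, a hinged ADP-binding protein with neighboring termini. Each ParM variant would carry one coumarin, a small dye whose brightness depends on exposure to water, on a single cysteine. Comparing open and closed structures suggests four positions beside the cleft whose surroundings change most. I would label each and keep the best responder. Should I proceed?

Yes, those are sensible positions. Choosing sites by structural change works for small-dye ParM sensors that report solvent exposure.

That way of choosing becomes a problem when ParM carries two whole fluorescent proteins and the readout is energy transfer between them. There, fusion to the adjacent termini gives a working sensor and more bacterial screening candidates than insertion into loops closing about 20 Å, so both designs deserve screening.

Your variants each carry a single coumarin. There is no donor and acceptor geometry to predict and no large domain to fit into a loop. The signal comes from a change in the dye's immediate surroundings, which is exactly what you used to pick the positions.

Make the four cysteine variants, label them, and remove the free dye. Read each in your assay buffer without ADP and with saturating ADP, then calculate the fractional change as (F_ADP − F_free)/F_free, where F is fluorescence. Take the variant with the largest reproducible change into your normal calibration for the myosin assay. Order the four mutants as planned.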